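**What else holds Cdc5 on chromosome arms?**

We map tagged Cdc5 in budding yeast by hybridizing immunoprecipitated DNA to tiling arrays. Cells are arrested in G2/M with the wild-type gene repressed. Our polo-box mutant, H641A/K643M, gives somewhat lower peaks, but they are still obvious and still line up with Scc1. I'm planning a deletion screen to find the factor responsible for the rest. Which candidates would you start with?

**Best answer:** Start with the polo-box itself, because you have only partly disabled it. H641 and K643 form the pincer that grips the phosphate. Without them, Cdc5 still gives roughly 50–70% of its usual signal at cohesin sites, even though nearly all that recruitment requires the polo-box and phosphorylatable residues in Scc1. Reading the DNA on arrays doesn't change this.

Before screening, repeat the map with W517F/V518A/L530A, which disrupts the peptide-binding cleft. Adding W517F to your existing construct is another option. Keep your shutoff system, since the triple cleft mutant won't support growth, and check expression by western blot.

Run an untagged strain too. Convert log ratios to linear IP/input values, then compute (mutant − untagged)/(wild type − untagged) over several arm peaks. The range above is only a rough guide, so verify a few by qPCR.

If the peaks collapse, your leftover signal gives you no reason to seek another factor. Anything that remains, as you may see near telomeres, is a better candidate for a separate route.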